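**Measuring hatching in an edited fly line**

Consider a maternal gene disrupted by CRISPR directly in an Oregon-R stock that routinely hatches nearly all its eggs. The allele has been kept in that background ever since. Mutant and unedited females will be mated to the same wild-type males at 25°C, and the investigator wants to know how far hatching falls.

A parental control misleads when it hatches poorly itself. The Zuker *bw; st* parent, for example, can lose half its eggs, which calls for a heterozygote control and, if the two disagree, embryo staging.

In the present case, the parent hatches well and shares the mutant's background, so it is both the matched control and a normal baseline. Score 300 to 400 eggs per genotype across several collections after 48 hours, keeping every egg in the denominator. Subtract the mutant hatch rate from the unedited rate, and report that difference with its confidence interval.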